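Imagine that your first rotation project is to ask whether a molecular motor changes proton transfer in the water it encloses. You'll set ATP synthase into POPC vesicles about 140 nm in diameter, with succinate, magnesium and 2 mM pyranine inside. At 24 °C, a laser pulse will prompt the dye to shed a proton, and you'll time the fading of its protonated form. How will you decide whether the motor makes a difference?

Many of you would look up pyranine in water, find nine per nanosecond, and compare. But leave the motor out entirely, and the enclosed dye still gives only about half that apparent rate. You would be announcing a protein effect that needs no protein.

Why is it slower? Perhaps the dye interacts with the membrane. Perhaps it's the solution inside, with its concentrated dye, magnesium and local buffering. Fitting close to the instrument's time resolution could stretch the gap too. That question is unsettled, and you can do the experiment properly regardless.

So make two preparations, loaded the same way, one with the motor and one without. Once the protein is in, put each through Sephadex G-25. Remember that column, because dye left outside fades quickly and hides the behavior you came to measure. Now excite at 400 nanometers, watch at 470, and fit the beginning of the decay, accounting for your instrument's response. Five per nanosecond is a sensible opening guess, but let the data move it. Then judge the motor against your own filtered, motor-free vesicles.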